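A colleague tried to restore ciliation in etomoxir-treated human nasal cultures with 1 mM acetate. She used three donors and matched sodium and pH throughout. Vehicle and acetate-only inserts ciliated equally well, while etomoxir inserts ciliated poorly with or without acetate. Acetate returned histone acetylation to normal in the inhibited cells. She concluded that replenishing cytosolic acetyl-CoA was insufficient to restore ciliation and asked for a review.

Dismissing this failed rescue would throw away a useful result. Failure is uninformative when the supplement itself blocks differentiation, as 5 mM acetate or citrate can in airway cells even while supplying acetyl-CoA. Her acetate-only inserts ciliated normally, however, and the recovered acetylation indicates delivery. Her conclusion stands, although it does not address the mitochondrial pool. She should report the usual fraction rescued, (combination − etomoxir)/(vehicle − etomoxir), with its uncertainty across donors. Experience varies between laboratories, so anyone repeating this should check acetate alone, as she did.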